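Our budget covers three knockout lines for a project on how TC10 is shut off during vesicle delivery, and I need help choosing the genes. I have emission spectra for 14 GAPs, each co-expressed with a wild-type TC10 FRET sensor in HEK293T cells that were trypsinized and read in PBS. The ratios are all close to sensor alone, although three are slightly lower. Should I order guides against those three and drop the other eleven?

Hold the order and repeat the screen in cells that stay attached, keeping all 14 genes in contention. Trypsinizing HEK293T cells is enough to move overexpressed TC10 sensor from nearly full activity to baseline. Strong GAPs and irrelevant proteins then look alike, so your three leaders may reflect noise. Having treated all samples equally does not help when none has room to fall.

1. Plate cells in coated, clear-bottom wells. Transfect the sensor with each candidate, using both full-length and catalytic-domain constructs where available.
2. On every plate, include sensor alone, active and inactive mutant sensors, sensor plus p50RhoGAP, sensor plus the unrelated Rap1GAP1, and a blank without sensor.
3. After about two days, rinse gently, fix the monolayers with 3.7% formaldehyde for 15 minutes, and wash with PBS. Keep some attached controls alive to verify that fixation retains the range.
4. Read several spots per well from underneath, exciting near 433 nm and scanning from 450 to 600 nm. Switch to widefield ratio imaging if the plate background is too high.
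5. Subtract the blank and take R as emission at 527 nm over emission at 475 nm. Confirm that (R − R_inactive)/(R_active − R_inactive) is close to one for sensor alone. If it is close to zero, or p50RhoGAP does nothing, exclude no genes on that run.
6. Shortlist candidates that lower R reproducibly across at least three independent transfections, then choose three that are expressed in the cells you use for vesicle work.

An overexpressed hit need not act directly or control vesicle delivery, so the knockouts remain a real test. The trypsin effect is established only for this sensor in HEK293T cells, so compare both preparations before assaying another line. Keep your suspension protocol for finding GEFs, where a low start is useful.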